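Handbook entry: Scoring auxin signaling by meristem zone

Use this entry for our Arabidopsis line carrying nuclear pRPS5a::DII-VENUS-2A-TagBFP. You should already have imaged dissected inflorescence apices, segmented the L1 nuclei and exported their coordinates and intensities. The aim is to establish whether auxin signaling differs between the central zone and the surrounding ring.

1. Image a matching degron-free line with identical settings. This cassette's VENUS/TagBFP ratio drops centrally even without a degron, mimicking extra auxin signaling.
2. Divide each control's ratios by its peripheral median, then average the aligned maps. This reveals the baseline dip in our material.
3. Calculate center/periphery for each plant, and divide the sensor mean by the control mean. This cancels the bias, assuming both lines share it proportionally.
4. Bootstrap plants from both lines, since both contribute uncertainty. Report higher central signaling only if the quotient is convincingly below one.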